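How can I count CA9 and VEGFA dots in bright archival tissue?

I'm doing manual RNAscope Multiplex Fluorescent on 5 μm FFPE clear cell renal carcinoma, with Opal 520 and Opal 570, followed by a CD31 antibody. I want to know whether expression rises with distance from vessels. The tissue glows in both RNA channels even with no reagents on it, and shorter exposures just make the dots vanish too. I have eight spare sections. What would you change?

Add an alkaline peroxide photobleach once AMP3 is washed off and before HRP-C1 goes on. The placement matters most.

It may seem safest to get such a harsh step over with during pretreatment, but bleaching ahead of hybridization gives poorer staining, presumably through alkaline damage to the RNA. Weakly expressing cells could read as zero and distort your distance curve. Leaving it until the end endangers your Opals. Between amplification and detection, the probes and their trees hold up well enough to count, and neither enzyme nor dye has been added.

1. Pretreat as you do now, including retrieval and protease. Keep the kit's peroxide block, which does a different job.
2. Hybridize, and run AMP1, AMP2 and AMP3 with the normal washes.
3. Give the slides a quick PBS rinse.
4. Make up PBS containing 4.5% hydrogen peroxide and 24 mM NaOH just before use. Submerge the slides flat in a transparent dish and set it on a white lightbox for 30 minutes.
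5. Rinse generously with sterile deionized water, followed by wash buffer, so that no bleach remains to interfere with HRP.
6. Take the first channel through its HRP reagent, Opal and blocker, and then do the second.
7. Stain for CD31, counterstain and mount.

Spend four adjacent spares on controls first. Run PPIB on two and dapB on two, and bleach one of each pair. Without changing the microscope settings, measure background intensity and dots per cell. The bleach should lower the glow while PPIB counts stay level and dapB stays virtually empty. If PPIB falls, try a shorter incubation at the same point. Blocks that already give clear dots need no bleach.

Do take those controls seriously. The evidence for this timing is thin and comes from automated staining. The manual kit shares that chemistry, so it should carry over, but some signal loss remains possible.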